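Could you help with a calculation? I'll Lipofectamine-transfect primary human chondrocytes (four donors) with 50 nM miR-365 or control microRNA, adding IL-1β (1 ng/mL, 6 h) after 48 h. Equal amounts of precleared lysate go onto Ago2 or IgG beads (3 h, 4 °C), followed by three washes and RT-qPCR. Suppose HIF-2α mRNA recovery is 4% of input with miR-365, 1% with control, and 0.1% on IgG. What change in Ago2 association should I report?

Percent of input already accounts for how much HIF-2α mRNA each lysate contained, so you can compare the recoveries directly even if miR-365 lowers the transcript's abundance. The raw ratio is 4/1 = 4. Subtracting the IgG background gives (4 − 0.1)/(1 − 0.1), or about 4.3. The correction is small because even the control recovery is ten times background.

Could the beads simply have captured more Ago2 from the miR-365 sample? To explain this result, they would have to recover roughly four times the fraction of Ago2, consistently in the same arm. Both arms contain the same donors' cells, receive the same dose of small RNA and IL-1β, and go onto the same beads with equal amounts of lysate. The antibody recognises the protein whichever guide it carries. Ordinary differences between pull-downs will add some scatter, but they are not a plausible source of a systematic fourfold gap.

Calculate the ratio within each donor, then give the geometric mean and its confidence interval, running any paired test on the log recoveries with n = 4. Show the IgG values alongside.

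With these numbers, report that miR-365 increased the association of HIF-2α mRNA with Ago2 about fourfold over control microRNA in IL-1β-treated chondrocytes (4% versus 1% of input, or 4.3-fold after IgG subtraction).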